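How often do I assume that processing has erased something? I have been reading that pigmented rat eyes can be briefly fixed in formalin, to ease dissection, and still retain most of a drug for measurement. The reason isn't established.

Equally unexplained, bacteria in ethanol-preserved milk can keep enough DNA for sequencing through a digestion that removes host DNA, although ethanol ought to leave them exposed. Both times, a measurable trace persists where common sense predicts its loss.

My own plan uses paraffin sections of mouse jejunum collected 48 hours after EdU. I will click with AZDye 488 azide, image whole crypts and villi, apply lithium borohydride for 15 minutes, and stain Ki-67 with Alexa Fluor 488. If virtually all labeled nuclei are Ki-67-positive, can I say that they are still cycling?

My bleach corresponds to the fixation or digestion, and my clicked dye to the drug or DNA, except that persistence would hurt me. And in this material it does persist. For unknown reasons, clicked AZDye 488 stays strong through two treatments, while its antibody-bound relative fades. I would be photographing EdU twice, and seeing nearly complete overlap whether the cells were cycling or not.

I could conclude nothing from that, even if staining in EdU-negative nuclei proved that the antibody worked. I will give Ki-67 a well-separated channel and add nothing green after clicking. Failing that, I will image Ki-67 first, bleach it to background and click afterwards, since borohydride leaves that reaction working.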